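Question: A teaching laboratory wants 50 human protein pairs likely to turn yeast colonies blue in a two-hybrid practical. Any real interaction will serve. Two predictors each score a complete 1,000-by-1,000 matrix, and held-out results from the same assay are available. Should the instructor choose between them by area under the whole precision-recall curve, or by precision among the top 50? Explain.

Model answer: Both measures pool cases of unequal difficulty, so a contestant can gain by preferring easy ones. This misleads when the gain is credited to a different skill. Self-pairs interact far more often than other pairs, and a model that favours them can validate well while discovering almost no partners. A claim about partner finding would require counting them and comparing models on and off the diagonal.

The winner here may well favour self-pairs, but a homodimer makes a perfectly good blue colony. Only the yield of the 50 chosen pairs matters, whereas the whole curve includes ranks that will never be used. Choose by top-50 precision, leaving the diagonal in.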